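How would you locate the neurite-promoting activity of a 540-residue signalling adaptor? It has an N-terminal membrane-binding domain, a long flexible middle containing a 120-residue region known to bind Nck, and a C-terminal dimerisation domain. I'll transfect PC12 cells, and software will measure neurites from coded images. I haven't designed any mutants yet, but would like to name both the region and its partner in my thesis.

Best answer. Subjective scoring is the usual objection to neurite assays, and your coded, automated measurements answer it.

Think instead about resolution, because your suspect is a broad region with uncharted sequence on each side. When a broad region is cut away, function can vanish either because it lived there or because something close by no longer works in the rejoined molecule. A conformational change is one possible reason, and nobody knows how often this happens.

If you began by dropping all 120 residues, you might get an expressed, dimerising protein that grows no neurites. Your thesis would name Nck, even though the responsible motif might still be sitting in the construct.

I'd walk through the region and both flanks in adjoining deletions of about 15 residues. Also make tagged, nested truncations from both ends, all in one isoform. Neurites from a fragment lacking the Nck-binding region show that it is dispensable, provided the fragment keeps the original specificity, so include cells that normally don't respond.

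Since the middle connects two domains, even a short deletion could fail just by bringing them too close. Follow each hit with scrambled or unrelated sequence of matching length. If neurites return, report a probable spacer for outgrowth, and test any other activity afresh.

If the map still points to Nck, make several small mutations disrupting different contacts, and confirm lost binding in your cells. Outgrowth that persists without binding argues against Nck.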